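An immunologist would naturally assume that B cells which signal strongly will respond strongly. With the cytokine IL-13, that can fail. A truncated receptor triggers the first event, STAT6 phosphorylation, but hinders what follows. To rank donors properly, you measure a later output, such as the surface protein CD23 the next day.

In general, a measurement taken partway along a process is blind to failures beyond it.

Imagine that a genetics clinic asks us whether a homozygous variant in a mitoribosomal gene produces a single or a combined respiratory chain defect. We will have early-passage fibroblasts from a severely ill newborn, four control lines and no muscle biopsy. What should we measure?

We must choose how far along the process to look. Making a subunit comes early, and a working enzyme also needs partners, cofactors and assembly. The standard antibody cocktail stops at the subunit, using MT-CO2 for complex IV. Think of that as STAT6, and of enzyme activity as CD23. If only the complex I marker NDUFB8 fell, we might answer "single" and cast doubt on a guilty variant.

Here no rival receptor is involved, and the explanation is unsettled. But MT-CO2, although mtDNA-encoded, can look normal in these fibroblasts despite real complex IV deficiency, even in fatal disease. Nuclear-encoded COX4 may reveal the loss, which no analogy would have told you. So add COX4 to the survey, on another membrane because at 17 kDa it crowds NDUFB8, and assay the enzymes. If complexes I and IV both fall below the reference range, tell the clinic that the defect is combined.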